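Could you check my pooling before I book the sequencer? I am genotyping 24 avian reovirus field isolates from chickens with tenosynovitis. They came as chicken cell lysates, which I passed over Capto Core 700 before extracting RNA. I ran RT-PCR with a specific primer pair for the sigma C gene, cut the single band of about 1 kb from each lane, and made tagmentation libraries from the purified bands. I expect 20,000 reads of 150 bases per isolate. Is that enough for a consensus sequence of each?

Your libraries come from gel-purified, gene-specific PCR bands, so nearly all their DNA should be viral. Host rRNA swamps field isolates when total RNA from resin-treated lysate goes into single-primer amplification, and that workflow needs depletion before reverse transcription. Your primer pair and band excision have already excluded that background, so go ahead as planned. Even if only two-thirds of reads pass filtering, you will have about 2,000× across 1 kb. Pool in equal molar amounts, trim adapters and primer sequences, and call each consensus, expecting thinner coverage at the ends.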